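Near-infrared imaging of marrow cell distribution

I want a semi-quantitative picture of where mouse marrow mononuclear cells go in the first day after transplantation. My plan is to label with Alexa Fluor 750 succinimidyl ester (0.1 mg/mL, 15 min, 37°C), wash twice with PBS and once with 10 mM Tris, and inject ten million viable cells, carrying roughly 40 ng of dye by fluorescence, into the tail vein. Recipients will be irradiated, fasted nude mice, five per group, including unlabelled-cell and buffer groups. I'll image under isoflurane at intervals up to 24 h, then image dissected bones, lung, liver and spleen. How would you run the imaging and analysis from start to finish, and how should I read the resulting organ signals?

Free dye would mislead you only if enough were injected and it stayed in the organs of interest. Three washes of roughly a hundredfold each reduce 100 µg to about 0.1 ng, against 40 ng on the cells. Tris quenches remaining ester, the cell label is covalent, and free hydrolysed dye is very water-soluble and leaves mainly in urine. It may brighten the kidneys and bladder, but should not create a false homing pattern.

Make the Tris wash in PBS, and measure an aliquot of each inoculum for normalisation. Image each warmed, anaesthetised mouse before injection, then at about 5 and 30 min and 1, 3, 6 and 24 h, in dorsal and ventral views. Use roughly 745 nm excitation and 800 nm emission, with fixed geometry and unsaturated exposures. Draw identical regions over the chest, liver, spleen and hindlimbs, avoiding the bladder.

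At 24 h, image the rinsed organs and cleaned bones alongside control tissues. Subtract the unlabelled-cell background, normalise radiant efficiency to injected fluorescence, and treat each mouse as one replicate. Compare like organs, since attenuation differs between tissues.

Expect an early lung signal that fades as liver, spleen and bone signals become prominent. Read these as a semi-quantitative map of where the donor cells went, with the liver reflecting trapping and clearance, and rising bone and spleen signals indicating early homing.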